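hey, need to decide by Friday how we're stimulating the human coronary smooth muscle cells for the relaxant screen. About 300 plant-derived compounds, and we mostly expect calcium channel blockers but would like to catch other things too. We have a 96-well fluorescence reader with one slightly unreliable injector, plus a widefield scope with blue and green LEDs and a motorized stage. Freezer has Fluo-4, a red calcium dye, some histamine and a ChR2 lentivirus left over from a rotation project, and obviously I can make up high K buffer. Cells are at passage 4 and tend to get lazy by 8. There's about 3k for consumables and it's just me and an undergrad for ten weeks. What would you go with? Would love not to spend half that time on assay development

I'd use high K with Fluo-4 on the plate reader, then a histamine pass to catch compounds acting on receptor signaling or store release. Skip ChR2, which would cost you weeks and passages.

Cultured coronary cells often lose L-type channels, so run one pilot plate before Friday if you can. Load 2 to 4 µM Fluo-4 AM for 45 minutes, wash, and compare 60 mM final K (replacing sodium) with 10 µM histamine, each with and without 1 µM nifedipine. Look for a blockable K response and Z′ around 0.4 or better. If it's weak, try 100 nM Bay K 8644. If that fails, screen with histamine and use A7r5 cells for the channel blockers, which histamine alone can miss.

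Screen at 10 µM in duplicate with 0.1% DMSO and 20 minutes of preincubation, about eight plates per stimulus, which should fit your budget. Check the injector with dye. If it's erratic, use a multichannel one column at a time and read the K plateau, moving to the scope if you miss histamine's fast peak.

Bank cells now and screen at passages 5 to 7. Read before stimulating to flag fluorescent plant compounds, then retest hits with the red dye and a viability assay. Calcium readouts miss downstream relaxants such as Rho kinase inhibitors, which need a contraction assay.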